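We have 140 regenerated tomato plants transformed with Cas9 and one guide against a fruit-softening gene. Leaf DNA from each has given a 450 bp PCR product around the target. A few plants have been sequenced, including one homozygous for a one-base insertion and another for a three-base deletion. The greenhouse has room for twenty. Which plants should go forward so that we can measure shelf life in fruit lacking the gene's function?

First find plants without an intact allele. A wild-type-specific primer should leave them blank, but at 1.5 mM MgCl₂ small indels can amplify, so you could discard knockouts.

1. Place a 20-base primer along the protospacer, ending on the PAM's first base, because 3′ mismatches discriminate best. Put its partner 150–200 bp downstream.
2. Reamplify wild-type and sequenced mutant products across an annealing gradient including 62–65 °C, for 16–30 cycles. Ordinary master mix may suffice, but labs' results differ, so check.
3. In parallel, titrate 0.75–1.5 mM MgCl₂ in magnesium-free buffer for 40–45 cycles, annealing at or above Tm. Use 0.05 mM steps through 1.0 mM, because the window is narrow. Fix dNTPs at 200 µM, since they bind magnesium.
4. Choose conditions where wild type amplifies three times and mutants never do. Test 1% wild-type mixtures, because chimeras could confound shelf life.
5. Screen under standard and selective conditions with wild-type controls. Selective blanks count only with a first-round product, since failed samples are blank too.
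6. Sequence candidates before allocating space, because in-frame alleles may function.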